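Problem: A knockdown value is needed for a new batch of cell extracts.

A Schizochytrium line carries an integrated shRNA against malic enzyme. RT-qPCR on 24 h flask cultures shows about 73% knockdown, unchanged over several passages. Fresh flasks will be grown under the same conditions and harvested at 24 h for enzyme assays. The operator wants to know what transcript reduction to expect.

Expect about 73%. A downward correction is needed when an early reading is used to predict an older culture, since shRNA silencing in Schizochytrium loses strength later in a run, possibly for want of an RNA-dependent RNA polymerase. Here both the measurement and the harvest fall at 24 h, so there is no extra time for it to fade. The agreement across passages is the relevant evidence, because it compares cultures of equal age. Use the measured value with its replicate variation, and include the parent control as usual.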